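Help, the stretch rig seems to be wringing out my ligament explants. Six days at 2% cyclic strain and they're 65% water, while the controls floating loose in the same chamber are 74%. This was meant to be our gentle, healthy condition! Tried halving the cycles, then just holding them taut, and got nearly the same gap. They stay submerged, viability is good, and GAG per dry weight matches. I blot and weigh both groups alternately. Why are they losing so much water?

Most likely your controls are gaining water. Fresh ligament is usually around 60 to 70% water, and it tends to swell when left loose in medium. Tension restrains that swelling, which would explain why simply holding them taut gives the same gap. Controls don't swell in every setup, though, so you need fresh tissue to tell which group changed.

To check, weigh a few freshly dissected pieces before they touch any liquid, float them in medium, and reweigh at 1, 4 and 24 hours before drying. If they start near 65% and climb towards 74%, your rig is fine. Keep the 2% strain, with fresh tissue from the same animals as your baseline and lightly tensioned explants as controls.

If fresh tissue is nearer 74%, the loss is real. Reduce the preload and recheck your zero length, since excess resting tension would affect both the cycled and taut groups.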